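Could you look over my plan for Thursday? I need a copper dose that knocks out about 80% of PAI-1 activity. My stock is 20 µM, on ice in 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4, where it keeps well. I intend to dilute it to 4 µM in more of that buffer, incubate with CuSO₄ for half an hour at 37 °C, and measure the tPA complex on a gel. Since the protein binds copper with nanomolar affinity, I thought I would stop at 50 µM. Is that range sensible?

Your diluent leaves 250 mM ammonium sulfate in the reaction, and that much salt shields PAI-1 from copper. Even 1000 µM would probably fail to halve activity. At 100 mM salt, the midpoint falls to around 150 µM. The nanomolar affinity is no guide, because it belongs to a separate, apparently protective site.

Leave the stock on ice until you are ready. For each tube, combine 10 µL of stock, 10 µL of storage buffer and 30 µL of 17 mM MOPS carrying the copper. This gives 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate. Bring the copper solutions to pH 7.4 beforehand, and extend your series to cover zero and 5–1000 µM final.

After 30 minutes at 37 °C, add equimolar tPA and run non-reducing SDS-PAGE. Divide each background-subtracted complex band by the incubated copper-free band, and find 0.2 on a log dose plot. It should lie above 150 µM. Recovery after dilution is not well established, so run a high-salt series alongside, and confirm your dose after a full cold hold.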